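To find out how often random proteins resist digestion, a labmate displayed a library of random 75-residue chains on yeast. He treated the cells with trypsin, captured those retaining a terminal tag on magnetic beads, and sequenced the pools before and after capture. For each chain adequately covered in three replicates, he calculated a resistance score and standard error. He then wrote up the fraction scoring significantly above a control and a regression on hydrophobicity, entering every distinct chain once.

Counting each distinct chain once is customary, but it treats close relatives as separate draws from sequence space. Variants arising during construction or propagation can have good coverage in every replicate, and one family can amount to a fifth of the entries. A resistant family raises the apparent hit rate and a sensitive one lowers it. Either makes the interval too narrow and can control the hydrophobicity slope. How often libraries are this redundant is poorly established, so he should examine his own as follows.

1. Count the mismatched residues between every pair of chains, including changes in the constant flanks. Use edit distance where lengths differ.

2. Draw a histogram of the distances. Unrelated chains should lie near L(1 − Σp²), where L is the number of random positions and p denotes each residue's frequency. Here that is about 70, so near matches essentially cannot be coincidental.

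3. Run single-linkage clustering over a range of cutoffs and choose one on the plateau where membership is constant. If no plateau appears, inspect alignments and show how the answers depend on the cutoff.

4. List the family sizes and note how many apparent hits fall in the largest. If all are singletons, his existing counts are fine.

5. Let the member with the highest w = 1/SE² represent each family. Choosing the most resistant member would favor lucky measurements. Divide significant representatives by families, obtain a binomial interval from those counts, and state both the chain and family totals.

6. Refit the regression with a random effect for family. For an interpretable R², reduce each family to its weighted mean, Σwx/Σw, carrying weight Σw. Because numerous singletons shrink mixed-model residuals, verify the conclusion with one representative per family.

Finally, the write-up should limit its claim to detectable families. Clustering cannot recover chains lost during earlier growth or excluded for low coverage.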